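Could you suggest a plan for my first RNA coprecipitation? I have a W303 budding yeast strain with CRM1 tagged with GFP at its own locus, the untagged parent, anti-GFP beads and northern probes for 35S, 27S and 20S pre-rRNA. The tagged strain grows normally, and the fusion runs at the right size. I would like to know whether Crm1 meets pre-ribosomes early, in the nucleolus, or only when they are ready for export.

The usual choice is Tris, potassium acetate, magnesium, DTT and Triton X-100. That buffer suits assembly factors, but it can leave Crm1 with no pre-rRNA above background, including 35S.

Instead, prepare 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. Keep every ingredient, since the decisive one is unknown. You need no added Ran.

Chill both cultures for five minutes with 0.1 mg/ml cycloheximide. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Mix 15 A260 units of cleared extract in 250 µl with 500 µl phosphate buffer, adding RNase inhibitor and NP-40 Alternative to 0.2% final. Bind to 25 µl beads for two hours at 4°C, then wash four times in phosphate buffer with 0.2% NP-40. Check bait on one fifth and extract RNA from the rest.

Interpret missing 35S only if 20S and 27S, from known cargoes, exceed the untagged control. The evidence is limited and qualitative, so try both buffers on one split extract.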